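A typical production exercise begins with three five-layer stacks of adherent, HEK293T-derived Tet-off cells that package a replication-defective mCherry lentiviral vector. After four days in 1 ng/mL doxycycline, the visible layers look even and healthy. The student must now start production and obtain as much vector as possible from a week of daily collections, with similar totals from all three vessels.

Drain each stack gently and, without rinsing, slowly add warm doxycycline-free complete medium at about 0.2 mL/cm². Discard and replace it after 24 hours, then collect and refeed daily until substantial detachment appears. These exchanges dilute the repressor enough for induction. Washing seems more thorough, but it tends to reduce the week's yield and widen differences between vessels, probably by loosening cells. Support for this practice is limited, so with another line or much more doxycycline, compare rinsed and unrinsed stacks by summing titer × volume across collections.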